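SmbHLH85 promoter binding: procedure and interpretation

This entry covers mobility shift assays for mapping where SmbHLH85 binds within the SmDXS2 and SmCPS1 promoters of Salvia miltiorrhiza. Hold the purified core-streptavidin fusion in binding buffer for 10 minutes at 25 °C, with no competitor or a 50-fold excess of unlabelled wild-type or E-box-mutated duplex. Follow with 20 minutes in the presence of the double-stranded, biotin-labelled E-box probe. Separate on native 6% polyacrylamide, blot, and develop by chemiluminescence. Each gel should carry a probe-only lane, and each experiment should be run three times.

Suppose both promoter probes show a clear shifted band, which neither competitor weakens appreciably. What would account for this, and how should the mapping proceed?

A mobility shift reports any interaction that slows the labelled probe. Competition identifies sequence recognition only when the unlabelled duplex carries the feature being bound. Here the protein is fused to core streptavidin, which binds biotin extremely tightly, and only the probe carries biotin.

The shifts are therefore most likely caused by the tag gripping the label. Neither competitor can occupy the biotin pockets, so both fail, and any biotinylated duplex should shift regardless of its sequence. Specific E-box binding would be strongly reduced by a 50-fold excess of wild-type duplex added first, while largely surviving the mutant. Nonspecific DNA binding would normally be weakened by both. The probe-only lane and three repeats cannot expose the tag's contribution. These bands neither locate a site nor rule out real binding by SmbHLH85.

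To confirm the cause, test core streptavidin alone with each probe, and the fusion with an unrelated biotinylated duplex. Both should shift, and saturating the protein with free biotin beforehand should prevent the tag-dependent bands.

For mapping, remove the biotin-streptavidin pairing. Either use SmbHLH85 with a His or MBP tag, or keep the fusion and use fluorescent or radiolabelled probes without biotin. Include a tag-only lane and nonspecific carrier DNA, then repeat the competitions for each candidate E-box. Assign a site in SmDXS2 or SmCPS1 when wild-type competitor suppresses the shift, mutant competitor does not, and mutating the E-box in the labelled probe abolishes binding.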